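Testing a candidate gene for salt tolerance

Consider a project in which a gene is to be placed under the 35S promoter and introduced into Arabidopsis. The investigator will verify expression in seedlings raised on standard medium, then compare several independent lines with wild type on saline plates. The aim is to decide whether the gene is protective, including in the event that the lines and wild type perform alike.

Expression is being verified under one condition and tolerance under another. This matters because a strongly expressed 35S transgene can lose much of its transcript on salt. The established example is willow SmAP2-17 in Col-0 on 100 mM NaCl, where the loss probably obscures protection. Other constructs should be checked before their expression is assumed to be steady.

Raise wild type and at least three independent lines on both standard and saline media, with three biological replicates apiece. Collect RNA at the dose, developmental stage and time used to assess tolerance. After qRT-PCR with references that are stable under the stress, calculate:

ΔCt = Ct(transgene) − mean Ct(references)

Retention = 2^−(ΔCt under stress − ΔCt in control)

Tabulate retention with the phenotype. Lines with values close to one can be interpreted normally. A decline across lines that exceeds the variation among replicates makes an absence of tolerance inconclusive. The verdict that a gene is ineffective is reserved for lines in which its transcript persists under the stress.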